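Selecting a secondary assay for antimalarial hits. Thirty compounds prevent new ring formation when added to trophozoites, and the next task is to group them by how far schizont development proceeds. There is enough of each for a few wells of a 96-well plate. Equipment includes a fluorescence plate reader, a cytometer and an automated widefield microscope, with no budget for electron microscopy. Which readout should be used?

Use the automated widefield microscope to score DNA content, number of DNA foci and segmentation. A plate reader gives only a well average, and DNA staining by cytometry cannot reliably separate unsegmented late schizonts from those blocked at egress.

Assuming P. falciparum, treat tightly synchronised trophozoites at about 3 to 5 times the ring-formation EC50, using duplicate 100 µl wells at 1% haematocrit and 3 to 5% parasitaemia. Sample each well just before controls egress and again 8 to 12 hours later to distinguish delay from arrest. Include DMSO, a PKG inhibitor such as ML10 for mature arrested schizonts, and E64 for blocked red cell rupture.

Fix in 4% paraformaldehyde with 0.0075% glutaraldehyde, permeabilise, and stain with Hoechst and an antibody to GAP45 or MSP1 to outline merozoites. Image monolayers at 60x with short stacks, scoring about 200 parasites per sample. Group compounds by arrest before nuclear division, partial division, failed segmentation, blocked egress, or egress without new rings. Use integrated DNA intensity where foci are too crowded to count.

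If imaging analysis is the bottleneck, run SYBR Green cytometry first and image only the compounds giving high DNA content. Make a Giemsa smear from each well too, as it takes very little material and often settles ambiguous calls. For unsegmented schizonts, count Giemsa nuclei and Hoechst foci separately against controls, because an undivided nucleus may hold segregated chromosome sets. Normal DNA content and many foci with few Giemsa nuclei suggest the final nuclear division also failed. Giemsa can merge crowded nuclei, so that call is provisional until you image the nuclear envelope.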